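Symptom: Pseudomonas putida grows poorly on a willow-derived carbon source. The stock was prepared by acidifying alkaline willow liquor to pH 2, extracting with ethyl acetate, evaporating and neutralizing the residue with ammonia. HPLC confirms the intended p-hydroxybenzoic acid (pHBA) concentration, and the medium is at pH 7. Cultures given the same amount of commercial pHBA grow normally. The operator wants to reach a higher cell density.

Adding more stock is the usual response, but it also adds more inhibitor. Other acids extracted at pH 2 consume ammonia and can leave several ammonium ions per pHBA. Measure that molar ratio. If it is well above 1, extract fresh liquor near pH 5.5, back-extract the solvent repeatedly with plain water, then concentrate and neutralize the water. Recheck the ratio and pHBA recovery. This remedy is unproven for willow and this organism, and organic inhibitors may contribute, so find your strain's cation limit by adding graded ammonium salt to commercial pHBA.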